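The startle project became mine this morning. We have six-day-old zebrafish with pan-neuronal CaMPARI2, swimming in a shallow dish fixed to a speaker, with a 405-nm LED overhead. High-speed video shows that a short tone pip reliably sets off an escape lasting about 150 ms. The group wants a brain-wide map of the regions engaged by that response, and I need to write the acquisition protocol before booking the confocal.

After a brief burst of activity, CaMPARI2 converts best when the light starts about 500-750 ms after the stimulus, long after the fish has finished moving. My instinct was to flash at 250 ms, before the calcium fades, but that gives weaker labeling and more scatter between animals. Calcium buildup and a slow switch into the convertible state are the likely reasons, though that explanation is untested.

Onset is therefore the setting I must get right. Experience varies across labs, and the range rests on one behavior in one line, so my protocol starts with a check.

1. I will choose auditory and reticulospinal regions in advance, then pilot onsets of 250, 500, 750 and 1,000 ms with about ten larvae apiece. I want enrichment that is both large and consistent.
2. My default will be a 250-ms pulse beginning 750 ms after each pip. If I need tighter timing, I can use 125 ms beginning at 625 ms and accept smaller fold changes.
3. I will accumulate about 100 pulses, since a few long exposures make noisier maps. That totals 12.5-25 s of light, which suits about 1.1 W/cm². I need to measure ours at the dish.
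4. Pips will come 45 s apart, making a 75-minute session. I should still expect some habituation.
5. Controls will receive identical pips and light, with each pulse ending as the pip starts. Light alone would not match slow changes in behavioral state.
6. I will register the brains to an atlas, calculate each region's red/green ratio R, and report log2(R / median control R) per region and fish.

Because larvae see the flash, I must verify that both groups escape equally often. I will also look for green expression in the Mauthner cells, which pan-neuronal lines can miss. Finally, my preselected regions should rank among the most enriched. If they look patchy, I will return to the delay before adding light.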